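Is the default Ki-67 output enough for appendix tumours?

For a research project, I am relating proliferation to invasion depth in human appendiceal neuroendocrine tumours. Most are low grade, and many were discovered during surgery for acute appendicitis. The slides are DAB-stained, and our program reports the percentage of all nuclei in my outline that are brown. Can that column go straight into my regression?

Best answer: Look at the neutrophils first. Unstained ones dilute the index, but weak nonspecific staining can make them inflate both percent positive and positive density. If they are tinted, sort nuclei by DAB intensity, setting a strong class that excludes recognisable neutrophils yet keeps clearly labelled tumour nuclei. Regress on strong count divided by tumour area in mm², keep the percentage alongside, and refit without heavily inflamed specimens. Support comes from canine mast cell tumours and is limited, so verify with synaptophysin/Ki-67 double labelling. Clinical grading cutoffs won't apply.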